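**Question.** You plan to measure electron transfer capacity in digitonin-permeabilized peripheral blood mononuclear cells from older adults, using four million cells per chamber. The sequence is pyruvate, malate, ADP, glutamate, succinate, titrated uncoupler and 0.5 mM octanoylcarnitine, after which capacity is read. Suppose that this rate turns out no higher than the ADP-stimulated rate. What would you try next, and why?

**Model answer.** The protocol equates the most complete mixture with the fastest rate. That holds only if no component inhibits. Otherwise every subsequent reading carries the loss, and supplying still more ingredients leaves the culprit in place.

The candidate here is octanoylcarnitine. On limited evidence, and for unknown reasons, 0.5 mM can depress uncoupled respiration in these cells. Their reserve is normally small, so the donors could wrongly appear to have none.

I would first inspect the trace for a downward step at that injection, comparing it with a vehicle injection to exclude drift. I would then measure capacity without octanoylcarnitine, keeping the other four substrates and titrating uncoupler to its optimum. Fatty acid oxidation, if wanted, belongs in a parallel, coupled chamber, with ADP and 0.1 mM malate given before the octanoylcarnitine.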